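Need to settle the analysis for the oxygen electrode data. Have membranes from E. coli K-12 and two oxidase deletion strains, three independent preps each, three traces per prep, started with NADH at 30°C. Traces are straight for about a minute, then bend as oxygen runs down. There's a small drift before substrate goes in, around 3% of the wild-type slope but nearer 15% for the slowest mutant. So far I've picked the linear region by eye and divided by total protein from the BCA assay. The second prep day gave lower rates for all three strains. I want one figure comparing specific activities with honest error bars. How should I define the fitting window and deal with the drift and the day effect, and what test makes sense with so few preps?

Use one fixed window for every trace, such as 10 to 40 seconds after NADH addition. Check that it clears the mixing artefact and ends before the fastest wild-type trace bends. Subtract each trace's own pre-NADH slope, ideally fitted over 30 to 60 seconds, since ignoring drift would disproportionately inflate the slowest mutant. Convert to nmol oxygen per minute per mg protein, then average the three traces, giving n = 3 preps per strain.

Assuming each day included one prep of every strain, keep day two and treat day as a block. Run an ANOVA on the nine log-transformed activities, with strain and day as factors and no interaction. Logs suit a day effect that scales all rates together. Follow with Dunnett's test against wild type, or Tukey's if comparing the mutants also matters. Report the back-transformed ratios with 95% confidence intervals. With only four residual degrees of freedom, a nonsignificant difference doesn't establish equal activity.

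Plot the three prep values for each strain in absolute units, with a different symbol for each day, plus the mean and SD. Faint lines joining values from the same day will show whether the pattern holds. State in the legend that the bars include day-to-day variation, while the test accounts for it. Avoid setting each day's wild type to 100%, which hides its variability.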